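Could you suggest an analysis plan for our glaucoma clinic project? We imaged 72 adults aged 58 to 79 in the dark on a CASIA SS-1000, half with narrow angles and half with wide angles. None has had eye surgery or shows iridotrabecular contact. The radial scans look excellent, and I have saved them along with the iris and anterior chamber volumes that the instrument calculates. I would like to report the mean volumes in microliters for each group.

Plan to correct the outlines before you calculate any means. Iris pigment weakens the light reaching the root and back surface, and the pupil margin merges with the lens, so the software drops tissue even from excellent scans. Expect the exported iris volumes to be about 3-3.5 µL, or 7-10%, too low. The chamber is usually only about 1% too high. Averaging repeat scans preserves this bias.

Work through every radial slice in both groups.

1. Start with the iris root, extending the outline to the ciliary body junction. Spend most of your effort here, because nearly every slice needs it and peripheral tissue contributes most to volume.
2. Carry the outline inward to the pupil margin, which is also often clipped, and back to the outer border of the posterior pigment epithelium.
3. Put the angle recess at its true apex. The software tends to set it back on the ciliary body, enlarging the chamber.
4. Fix the anterior lens surface, watching especially in the wide-angle eyes.
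5. Ask a second reader to check the tracings, since even experts are uncertain at the root.
6. Recompute both volumes as V ≈ (π/N) Σ(A × r). N is the number of evenly spaced full-width slices, and the sum covers all 2N half-slices. A is the outlined area in mm², and r is its centroid's distance from the scan axis in mm, giving V in µL.
7. Reopen any eye whose iris shrank or whose chamber moved by more than a few percent.

If a scan file proves unreadable, add 3-3.5 µL to its iris reading and take 1% off its chamber reading. Label these as estimates, and see whether iris additions of 0-8 µL alter your conclusions. The offsets rest on limited evidence from one software version, so compare them with the changes in your own corrected eyes.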